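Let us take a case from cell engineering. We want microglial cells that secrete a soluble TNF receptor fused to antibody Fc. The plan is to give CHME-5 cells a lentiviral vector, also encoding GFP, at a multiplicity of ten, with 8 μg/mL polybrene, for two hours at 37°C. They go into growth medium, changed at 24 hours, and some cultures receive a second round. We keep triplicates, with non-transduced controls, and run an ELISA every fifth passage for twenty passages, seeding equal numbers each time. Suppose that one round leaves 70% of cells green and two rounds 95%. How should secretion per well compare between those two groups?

Let's ask what this protocol assumes. It was worked out on dividing, permissive lines that tolerate polybrene and pass integrated vector to their daughters. Primary microglia can resist transduction and react to it, but CHME-5 is an immortalised, proliferating line, and 70% green already shows adequate permissiveness. Its reported rat origin matters for claims about human microglia, but hardly for this comparison.

We also assume that secreted protein stays in the medium. Microglial Fc receptors or endogenous TNF could capture some, but to erase the difference they would have to remove most of the extra output. That is unlikely against sustained vector-driven secretion.

Now we can count copies. If integration is roughly Poisson, 70% green means about 1.2 expressed copies per cell, and 95% means about three. The second round adds copies to already green cells as well as recruiting new ones.

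So we expect more secretion per well after two rounds, roughly twofold. The green fractions alone suggest 1.4-fold, while proportionality to copy number suggests about 2.5-fold. Non-transduced wells should sit near background, and the ranking should persist over twenty passages, even if some silencing lowers both groups.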